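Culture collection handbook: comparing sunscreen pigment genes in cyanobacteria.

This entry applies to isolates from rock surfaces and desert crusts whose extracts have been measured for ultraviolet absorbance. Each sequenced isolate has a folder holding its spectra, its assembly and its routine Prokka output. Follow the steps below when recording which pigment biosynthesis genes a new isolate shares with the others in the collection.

Default Prokka annotations omit coding sequences that overlap predicted RNAs, even unconvincing tRNAs on the reverse strand, so conserved genes can silently vanish.

1. Take each isolate's unannotated FASTA, because antiSMASH inherits omissions from annotated files even when gene finding is requested.
2. Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir <results> <FASTA>`, so that genes are predicted without the overlap rule.
3. Compare proteins and their order, then copy locus tags across by location and strand, which exposes disagreements.
4. Test absences with tblastn, because it searches the DNA independently of annotation.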